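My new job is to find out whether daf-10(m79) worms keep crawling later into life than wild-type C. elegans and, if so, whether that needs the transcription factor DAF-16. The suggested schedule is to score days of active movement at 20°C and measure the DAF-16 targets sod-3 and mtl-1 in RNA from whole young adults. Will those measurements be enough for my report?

They won't be. At this age and temperature, daf-10(m79) leaves both whole-worm transcripts unraised while relying on DAF-16 for most of its life extension. Movement may or may not share that reliance, but if it does, the qPCR would steer me wrong.

I need two more strains: the null mutant daf-16(mu86) and its double with daf-10. I'll compare the proportional gain in active days for daf-10 against wild type with that for the double against the null. A reduced gain would mean DAF-16 is needed, though not necessarily activated. I'll start the cross first.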